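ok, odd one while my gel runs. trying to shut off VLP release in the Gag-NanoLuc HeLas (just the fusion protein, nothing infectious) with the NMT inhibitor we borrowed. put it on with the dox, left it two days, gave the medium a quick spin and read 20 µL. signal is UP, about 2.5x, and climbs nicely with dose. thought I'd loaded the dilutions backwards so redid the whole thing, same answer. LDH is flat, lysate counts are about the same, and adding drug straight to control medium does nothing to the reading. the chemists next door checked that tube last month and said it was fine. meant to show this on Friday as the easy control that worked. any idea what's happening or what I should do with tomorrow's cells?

My bet is that the drug is working and you're reading NanoLuc that isn't in VLPs. Unmyristoylated Gag can't assemble at the membrane but may still leave cells in soluble form, and a quick spin leaves that in your sample. Total signal can therefore climb with dose while particle release falls, though you'll need to confirm that for your HeLas and this fusion. In order, I'd consider:

1. Soluble fusion or clipped NanoLuc is getting out. The route is unclear, but it needn't involve cell death, so flat LDH and steady lysate counts fit. Two days of NMT inhibition can also stress HeLas, adding leakage too slight for LDH to show over serum background. Read pelleted material, since shorter treatment alone may not fix it.
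2. Stressed cells are shedding reporter in vesicles or fragments. An earlier harvest and filtering help, though small vesicles need a density gradient to separate them from VLPs.
3. Packaged reporter is being undercounted, making free reporter look brighter. If your reagent is nonlytic, compare readings with and without 0.5% Triton.

If you have leftover medium, test it today. Clear vehicle and treated samples at 2,000 g for 10 minutes, filter at 0.45 µm, and spin through 20% sucrose at 100,000 g for an hour. Read input, top layer and pellet with detergent, correcting for volumes. More signal on top and less in the pellet supports the first explanation, while a higher pellet points to the second. Without an ultracentrifuge, about 20,000 g for two hours at 4 °C is a reasonable comparison. A blot will show whether the reporter is clipped.

Tomorrow, pretreat for two to four hours with vehicle or three doses, then add dox. Around six hours later, wash and replace with fresh drug and dox, and harvest at 20 to 24 hours. Report pellet counts over pellet plus lysate counts. Include no-dox wells and, if available, G2A Gag, which is also your best fallback control.

For Friday, if the pellet signal drops, your control worked. Show input, pellet and lysate relative to vehicle, labeling the input "total supernatant luciferase". Otherwise, call it a reproducible rise in extracellular luciferase, with particle release still unresolved.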